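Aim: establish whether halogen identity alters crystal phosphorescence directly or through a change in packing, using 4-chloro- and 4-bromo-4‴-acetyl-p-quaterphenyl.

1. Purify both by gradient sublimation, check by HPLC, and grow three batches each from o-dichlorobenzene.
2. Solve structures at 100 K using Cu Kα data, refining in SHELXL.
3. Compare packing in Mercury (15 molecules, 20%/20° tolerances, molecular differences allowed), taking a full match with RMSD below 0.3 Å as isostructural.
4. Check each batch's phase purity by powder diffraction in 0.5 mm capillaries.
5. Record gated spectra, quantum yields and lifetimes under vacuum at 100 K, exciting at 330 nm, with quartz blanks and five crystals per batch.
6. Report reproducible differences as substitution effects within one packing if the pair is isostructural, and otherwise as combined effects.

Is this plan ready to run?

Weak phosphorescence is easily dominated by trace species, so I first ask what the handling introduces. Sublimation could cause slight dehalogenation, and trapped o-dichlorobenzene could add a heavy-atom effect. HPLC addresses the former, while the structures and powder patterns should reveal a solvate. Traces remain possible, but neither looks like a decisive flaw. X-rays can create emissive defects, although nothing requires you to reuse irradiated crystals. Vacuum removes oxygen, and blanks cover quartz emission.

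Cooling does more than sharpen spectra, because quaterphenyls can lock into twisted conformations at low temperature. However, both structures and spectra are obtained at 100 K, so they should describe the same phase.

Do 15 molecules sample the whole packing, though? These long rods have many close side-by-side neighbours, so the cluster could lie entirely within one double layer and never test how those layers stack.

If only the stacking differed, you could see 15 of 15 matched, a low RMSD, pure powders and reproducibly different lifetimes. Step 6 would credit the halogen alone, although changed contacts between layers might be responsible.

The stacking may prove identical, but I would change step 3 before running. Overlay 30 molecules at the same tolerances, view the cluster, and enlarge it if necessary until it extends beyond a double layer. Claim one packing only if every molecule matches, and otherwise report combined effects.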